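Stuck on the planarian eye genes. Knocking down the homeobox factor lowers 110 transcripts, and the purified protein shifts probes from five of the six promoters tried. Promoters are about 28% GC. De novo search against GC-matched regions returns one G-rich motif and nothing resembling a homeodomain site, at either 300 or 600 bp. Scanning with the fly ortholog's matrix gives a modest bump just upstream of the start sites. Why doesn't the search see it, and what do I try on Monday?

Most likely the site is there but can't stand out against your GC-matched background. Homeodomain sites are short and AT-rich, so at 28% GC they look unsurprising, and 110 promoters give little power. Many of those genes may also be indirect targets, or simply fall because eye cells are lost. Finally, the real sites may lie in introns or distal enhancers.

On Monday, repeat the search with a background built from all planarian promoters, and pool candidates from both runs. Check its GC content first, since it may change little if those promoters are equally AT-rich. New hits could be mere composition, so test them for enrichment over dinucleotide-preserving shuffles, position and conservation.

Also test the fly matrix directly. Run CentriMo in local mode on equal-length sequences aligned at the start sites, against a few thousand expressed but unaffected promoters. That control matters because core promoter composition alone can produce your bump. Repeat with column-shuffled matrices, and check your starts, since trans-splicing and incomplete gene models can misplace them. If the bump is specific, rerun STREME on just that window at widths of 6 to 10. If it isn't, restrict to the earliest responders, and search nearby ATAC peaks or sequence conserved in related planarians.

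At the bench, mutate the predicted sites in two shifted probes and compete with cold wild-type and mutant DNA. Include an equally AT-rich unrelated promoter, because five of six could reflect promiscuous binding. If the fly matrix fails to predict binding, SELEX with your purified protein will give you the right one.

Keep the G-rich motif as a possible partner site if it survives repeat masking and the same tests.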